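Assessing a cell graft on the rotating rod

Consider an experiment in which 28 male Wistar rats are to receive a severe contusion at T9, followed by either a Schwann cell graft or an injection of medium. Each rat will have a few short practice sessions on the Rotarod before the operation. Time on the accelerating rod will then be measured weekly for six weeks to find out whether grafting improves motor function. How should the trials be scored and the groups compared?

Each trial needs two entries: whether the rat attempted the task, and how long it stayed on. In this model, as many as a third to a half of previously competent rats may fail to take hold of the rod after injury, grafted or not. Entering only 0 s adds variability and merges them with animals that make an effort and fall.

Neither automatic inclusion nor automatic exclusion is safe, because these rats may be unwilling or may be unable to support themselves. Refusal that is unrelated to ability and treatment scales each expected mean by (1 − p), where p is the non-attempting fraction. With p at one third, a true 30 s advantage would appear as 20 s. If the non-attempters are instead the most disabled animals, their zeros are roughly accurate, and removing them overstates recovery.

The procedure is as follows.

1. Specify in the protocol what counts as an attempt, such as grasping the rod with the forepaws. Specify the number of retries and the analysis rule at the same time.
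2. Film all trials. An observer unaware of allocation marks grasp or no grasp, independently of the timer. An attempt that ends in an immediate fall scores 0 s and is always retained.
3. Set the non-graspers beside the rats that stay on, comparing the same week's BBB open-field locomotor score, body weight, signs of pain and grip on a cage lid.
4. Consider refusal likely if they do well on a retry or resemble the others on every measure. If they are concentrated among the low BBB scorers or the heavy animals, dropping them can bias the comparison.
5. Report non-attempts for each group in each week. Present the graft effect with and without their zeros, stating whether the conclusions agree.

Where the check indicates refusal, begin by trying an analysis that treats persistent non-attempts as missing. In every other case, keep the zeros in the primary analysis.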